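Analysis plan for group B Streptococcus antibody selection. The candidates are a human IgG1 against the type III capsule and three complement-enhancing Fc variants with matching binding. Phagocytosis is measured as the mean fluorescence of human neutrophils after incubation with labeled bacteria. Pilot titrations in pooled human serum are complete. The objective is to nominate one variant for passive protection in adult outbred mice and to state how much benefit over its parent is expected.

The gap between an Fc variant and its parent depends partly on the species supplying complement. A parent with little activity in human serum may opsonize well in mouse serum and protect mice, so the pilot alone could inflate the expected benefit.

The primary dataset will therefore use human neutrophils with 2.5% serum from the recipient mouse stock. Parallel titrations in 2.5% IgG/IgM-depleted human serum will indicate clinical promise. Both will descend twofold from 8 µg/mL and carry their own no-antibody, irrelevant IgG1 and heat-inactivated controls (56°C, 30 minutes, for every candidate).

Within each serum, advantage will equal parent concentration divided by variant concentration at the same uptake. If the parent never reaches that uptake, a lower bound will be reported. Fluorescence will not be normalized to the parent.

Nomination will follow the mouse curves, with preference for activity in both sera. A narrower mouse gap will lower the expected benefit, although the variant may still win. Because support comes from a single pneumococcal antibody family, the animal work will test the parent at matching and roughly threefold doses.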